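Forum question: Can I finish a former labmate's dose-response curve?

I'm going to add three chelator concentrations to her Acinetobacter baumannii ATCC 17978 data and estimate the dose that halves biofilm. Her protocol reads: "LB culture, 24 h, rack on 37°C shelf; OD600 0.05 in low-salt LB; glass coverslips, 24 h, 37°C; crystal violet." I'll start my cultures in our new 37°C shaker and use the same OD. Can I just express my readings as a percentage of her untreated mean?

Best answer: No. Her starters stood on a shelf, and yours would be shaken. In this assay, standing starters produce much more biofilm, even after both kinds are diluted to an identical OD. Your wells could look strongly inhibited against her control with no help from the chelator, and the fitted curve would be misleading.

Reproduce her starter first, and build the curve from there.

1. Leave your LB starter unshaken at 37°C for 24 hours. Match her tube type, culture volume and way of mixing before sampling, as far as her records allow.
2. Read the OD600 and dilute directly into low-salt LB. Multiply the final volume by 0.05 and divide by the reading to get the starter volume. For example, a reading of 0.8 would call for 5 mL in a total of 80 mL.
3. From that one suspension, set up untreated controls, your three new doses and a couple of her doses. Add uninoculated blanks.
4. Follow her coverslip arrangement. A workable one is an 18 × 18 mm slip held upright in 3 mL per well of a 12-well plate, for 24 hours at 37°C.
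5. Match her staining too. If details are missing, dry the slips, give them 20 minutes in 0.04% crystal violet, wash several times with distilled water, elute in 33% acetic acid, and read at 600 nm.
6. Subtract the blanks and express each dose as a percentage of the untreated control from the same run. Treat her raw data the same way.
7. Repeat on three days, using a fresh standing starter each time.

If the overlapping doses agree within day-to-day scatter, fit the combined data and read off the dose giving 50% of control. If they disagree, run the whole dose range yourself from static starters and fit that.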